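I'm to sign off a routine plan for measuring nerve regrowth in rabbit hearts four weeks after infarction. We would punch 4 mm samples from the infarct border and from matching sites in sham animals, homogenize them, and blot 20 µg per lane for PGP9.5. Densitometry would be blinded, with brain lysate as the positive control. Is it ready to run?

Everything rests on one label staying exclusive in injured tissue, where nothing in the plan tests it. Cells that were never examined when a marker got its name can express it, and their signal is added to the intended total. Retina cultured after a loss of blood supply does this: migrating glia carry the neuronal marker βIII-tubulin, so stained area can exaggerate axon regrowth.

Here the candidates are border-zone myocytes, which far outweigh the nerves. If they raise their expression, I could report regrowth while fibers are disappearing.

In mice, PGP9.5 (UCHL1) isn't confined to nerves. Cardiomyocytes make most of it even in healthy myocardium and account for its rise after infarction, so a homogenate cannot measure innervation. For rabbits that is only my suspicion, but brain lysate won't address it. Staining should reveal any myocyte expression, and I'd need denervated tissue to establish the neuronal share before trusting a blot.

I'll return the plan with sections reserved from every site. We'll co-stain PGP9.5, cardiac troponin T and tyrosine hydroxylase, then measure fiber area outside myocytes per myocardial area. We'll average per heart and record myocyte size, since hypertrophy spreads fibers apart.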